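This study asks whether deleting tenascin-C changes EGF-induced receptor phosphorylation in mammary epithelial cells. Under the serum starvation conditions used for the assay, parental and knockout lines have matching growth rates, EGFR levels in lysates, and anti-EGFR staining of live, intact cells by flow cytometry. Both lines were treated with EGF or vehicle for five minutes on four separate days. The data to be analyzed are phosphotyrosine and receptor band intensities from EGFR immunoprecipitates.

The primary outcome will be phosphotyrosine divided by precipitated EGFR, less the vehicle value. We will calculate the knockout-to-parental ratio for each day and report its geometric mean and confidence interval.

This outcome can conceal altered activation when a matrix deletion changes the proportion of receptor exposed to ligand. In these lines, both intact-cell staining and total EGFR match, so the starting surface fractions are equal. Adjusting for them would amount to dividing by one. We will therefore interpret the conventional ratio directly, with no additional labeling.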